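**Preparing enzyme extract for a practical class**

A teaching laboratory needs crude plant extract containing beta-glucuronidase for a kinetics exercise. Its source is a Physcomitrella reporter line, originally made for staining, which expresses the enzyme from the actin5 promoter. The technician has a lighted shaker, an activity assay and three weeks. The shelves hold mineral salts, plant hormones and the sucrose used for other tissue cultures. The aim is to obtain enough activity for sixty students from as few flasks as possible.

The most important decision is to let the moss feed itself by photosynthesis. With this promoter, 1% sucrose or glucose can remove most of the recombinant protein over two to three weeks, and extra growth should not be expected to make up for it. Sugar does encourage the fast-growing filaments called caulonema, as auxin does. However, auxin tends to increase product while sugar lowers it, so the microscope cannot tell you which culture is productive.

1. Prepare Knop medium with microelements and 1 g/L MES at pH 5.5. Add no sugar.
2. Add protonema at about 100 mg dry weight per litre and shake in the light.
3. Keep one group untreated and give another 10 µM of the auxin 1-naphthaleneacetic acid, with at least three flasks in each. Higher doses are unlikely to help.
4. Compare an early addition, such as day 3, with a later one in a further group. The best timing depends on how the culture is run.
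5. Measure biomass, nitrate and extractable activity at intervals until the planned extraction date.
6. Calculate total activity as units per gram of fresh weight multiplied by grams harvested. Use this to rank the groups, because auxin can enrich the tissue while leaving less of it.
7. Collect the tissue at its measured product peak. Exhausted nitrate and brown medium warn of decline, but topping up nitrate cannot be relied on to stop it.

Why sugar has this effect is unknown. The evidence covers only one line, protein and promoter, with sugar at 1%, so omission is a sensible default that may need confirming for this enzyme. To do so, carry sucrose and sugar-free flasks side by side to the extraction date. Equal activity after one week says little about what will remain after three.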